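A confirmation is weak when it can go wrong for the same reason as the first test. TMEM16A channels with damaged calcium-binding sites may respond to neither calcium nor its close relative strontium, and so appear absent. Cadmium still opens them, possibly because it needs fewer binding contacts. The informative probe is the one with different requirements.

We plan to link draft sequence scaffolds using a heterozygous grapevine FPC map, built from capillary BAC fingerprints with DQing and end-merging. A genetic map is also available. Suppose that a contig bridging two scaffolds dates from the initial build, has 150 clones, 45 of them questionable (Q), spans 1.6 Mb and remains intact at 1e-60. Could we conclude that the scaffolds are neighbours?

Each endorsement of this bridge comes through one measurement, and tightening a threshold cannot remove an error that scores highly. The rebuild is our strontium: like the initial build and the DQer, it accepts strong band sharing, whatever the source. We could fuse scaffolds from different chromosomes. Mapped markers, like cadmium, escape the shared weakness, although one stray clone can mislead them, so several are needed.

The link remains unproven. DQing can leave chimeras intact, and this contig's 30% Q fraction is a warning, though its reliability differs between labs.

1. Rank bridging contigs by Q fraction, taking those above about 20% first.
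2. Add random low-Q contigs to check the ranking locally.
3. Test mapped single-copy markers on several clones from each part.
4. Split if at least two clones anchor to each of two chromosomes. Accept the link if all parts map to one region.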